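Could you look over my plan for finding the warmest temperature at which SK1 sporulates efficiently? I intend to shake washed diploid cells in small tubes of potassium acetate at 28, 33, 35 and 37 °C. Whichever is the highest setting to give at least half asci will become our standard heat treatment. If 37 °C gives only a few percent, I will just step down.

Change the procedure before you step down. Your tubes would probably rule out 37 °C, since SK1 gives less than 10% asci there in liquid. On acetate plates you can expect 75% or more, comfortably above your threshold.

Start one 5 mL YPD culture per temperature and grow it overnight at 30 °C. After a two-minute spin at 2000 rpm, resuspend the pellet in 450 µL sterile water and divide it among three plates, spreading 150 µL on each. Use 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. Give the plates ten days at their test temperatures and read them within the three days after that.

For each reading, mix a quarter of the lawn into 1 mL water and count 200 or more cells twice. Divide asci by asci plus unsporulated cells, and note the four-spored share. Dissect roughly 24 tetrads per temperature to see whether their spores survive.

Run the entire series this way, including 28 °C, so that the points are comparable, and choose your heat treatment from the plate counts.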